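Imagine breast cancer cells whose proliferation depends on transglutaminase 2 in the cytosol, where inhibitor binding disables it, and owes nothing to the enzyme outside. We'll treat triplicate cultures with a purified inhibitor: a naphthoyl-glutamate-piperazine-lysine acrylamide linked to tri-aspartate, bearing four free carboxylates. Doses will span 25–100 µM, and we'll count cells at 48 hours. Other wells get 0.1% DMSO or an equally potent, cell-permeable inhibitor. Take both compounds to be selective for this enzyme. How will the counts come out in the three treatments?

Since proliferation depends only on cytosolic enzyme and both compounds are selective, I need to work out which one reaches the cytosol. Suppose I predicted that the tri-aspartate compound would do nothing, and its wells lost growth even though both controls behaved. The step those controls couldn't see would be entry of the supposedly excluded inhibitor.

Could it diffuse in? At pH 7.4, its four carboxylates are almost entirely ionised, and the fraction with all four protonated is vanishingly small. It is also large and rich in polar amides. An irreversible inhibitor can turn a slow leak into cumulative inhibition over 48 hours, but that leak must still disable much of the enzyme while the cells grow and make more. I think that is unlikely for this molecule. Pinocytosis will take up some, especially at 100 µM, but that leaves it in endosomes and lysosomes, still a membrane away from its target.

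Could it lose its charged tail instead? Serum or lysosomal peptidases might trim it, but short acidic sequences attached to an unnatural scaffold are not especially inviting substrates, and trimming would still leave a charged product. A substantial amount would need to become permeant to affect the counts, and I see little reason to expect that. Purification likewise makes a meaningful dose of permeant precursor unlikely.

I therefore expect the DMSO cultures to proliferate normally and the tri-aspartate cultures to give about the same counts across 25–100 µM. That compound can inhibit the outside enzyme, but these cells don't need it for growth. The permeable inhibitor should give clearly lower counts at 48 hours, falling further with dose unless inhibition is already saturated at 25 µM.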